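Medium containing just 2.5% human platelet lysate can activate interferon signalling in brain tumour cells. Wells labelled untreated are then already responding, which probably makes an interferon-inducing compound look weaker than it is. Comparison with another medium exposes the raised baseline.

Similarly, two artificial tethers joining organelles can promote calcium transfer equally in normal cells, yet differ when the natural tether is depleted. Existing contacts probably do enough of the work to disguise the difference between the two designs.

In each case, an uncounted supply leaves the experimental one little to add.

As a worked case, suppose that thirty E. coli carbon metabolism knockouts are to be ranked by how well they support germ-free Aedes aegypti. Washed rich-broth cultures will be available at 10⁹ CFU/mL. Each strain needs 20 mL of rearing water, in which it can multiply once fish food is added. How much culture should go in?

Here too, part of the setup may provide what is being measured, and so compress the differences. The inoculum, like the lysate, is more than a neutral ingredient, because larvae digest it. Like the natural tether, it can make unequal candidates tie: at 10⁸ CFU/mL, substantially defective mutants can rank alongside wild type, probably through feeding.

Since the inoculum cannot be eliminated, reduce it to about 10³ CFU/mL. Dilute each stock 10,000-fold and include 200 µL in the 20 mL. Enumerate bacteria in water and washed larvae to identify strains that merely grow or colonize poorly, and use 10⁸ CFU/mL only as a rescue comparison.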